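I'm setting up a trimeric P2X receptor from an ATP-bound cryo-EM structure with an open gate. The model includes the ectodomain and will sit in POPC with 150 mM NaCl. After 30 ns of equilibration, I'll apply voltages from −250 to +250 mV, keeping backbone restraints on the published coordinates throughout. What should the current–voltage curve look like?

You chose the structure for its gate, but your restraints also fix the approaches to that gate. Any opening conducts only as fast as it is supplied, and a cramped approach that would loosen with thermal motion becomes a permanent resistance once it is pinned.

P2X receptors admit ions through side portals just above the membrane. If these are tight in your model, I would suspect a shallow inward limb, which you might misread as low conductance or outward rectification. In a pentameric cation channel, frozen extracellular entrances can reduce inward current severalfold despite an open pore. Your receptor has a different fold, and may rectify naturally, so this needs testing.

Before trusting the curve, relax the protein for about a microsecond in roughly four replicates, with no field, a free backbone and ATP weakly held in place. Once portal radii and domain RMSDs are steady, take at least two representative frames whose pores are still hydrated. Restrain each backbone to its own frame at 5 kcal/mol/Å² for the voltage series, and run the published structure beside them. Fit the two limbs separately. If wider portals bring a steeper inward limb, base your prediction on the relaxed frames.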